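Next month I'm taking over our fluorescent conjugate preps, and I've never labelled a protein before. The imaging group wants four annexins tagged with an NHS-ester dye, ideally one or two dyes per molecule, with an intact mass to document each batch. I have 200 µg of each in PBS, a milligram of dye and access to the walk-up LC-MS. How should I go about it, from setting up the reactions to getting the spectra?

Run a small trial on each annexin first, then scale up the best dye ratio. At roughly 36 kDa, 200 µg is 5.6 nmol, although annexin A6 is about twice that mass.

1. Confirm that the stocks contain no Tris, glycine or carrier protein, which consume dye, and record each unlabelled mass.

2. Aim for 1 to 2 mg/mL protein and add a tenth of a volume of 1 M bicarbonate, pH 8.3.

3. Dissolve the dye to 10 mM in anhydrous DMSO just before use, diluting some for the trials. Freeze spare aliquots dry.

4. Treat 10 µg portions with two, four and eight equivalents for an hour at room temperature in the dark, keeping DMSO below 10%.

5. Quench with 50 mM Tris and remove free dye with a 7 kDa spin desalting column.

6. Inject about 0.5 µg onto a C4 column, running 5 to 95% acetonitrile with 0.1% formic acid. Deconvolute the whole protein peak, expecting a ladder spaced by the supplier's stated added mass.

7. Scale up the ratio giving mostly one or two dyes at the same protein concentration. Some unlabelled protein is normal.

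If spectra are weak, desalt again, and cross-check labelling by absorbance using the dye's 280 nm correction. Have the imaging group test calcium-dependent binding in HEPES buffer, since calcium precipitates in PBS.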